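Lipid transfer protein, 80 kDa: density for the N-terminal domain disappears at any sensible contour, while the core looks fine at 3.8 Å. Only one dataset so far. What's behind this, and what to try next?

Most likely the N-terminal domain moves relative to the core and gets averaged away, which is common in lipid transfer proteins. It could also be unfolding at the air-water interface or, less likely, have been clipped off.

Run a gel of the sample you froze, then low-pass filter the unsharpened map to 10 Å and lower the contour. Check that the box and mask leave room for the domain, and see whether AlphaFold predicts it to be folded at all.

- A diffuse lobe, or a fuzzy appendage in 2D, suggests motion. Try 3D classification without alignment, using a generous soft mask and four to eight classes, or 3D variability at 8 to 10 Å. Refine good subsets whole, since the domain is probably too small to align alone.
- Intact protein with no recoverable domain makes interface damage more likely. If you froze in open holes, 3D classification may have missed a complete minority. To check, take the full stack, including rejects, remove the dominant core-only classes and repeat 2D with more classes. Then compare small datasets on graphene oxide and with fluorinated octyl maltoside, which is less likely than ordinary detergents to occupy the lipid pocket. If the domain returns, collect in that condition.
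- A shortened band means proteolysis, so confirm by mass spectrometry and repurify with inhibitors.

Reprocess first, as it costs no microscope time. If the domain stays elusive, stabilize it with its lipid, a binding partner or mild crosslinking. Failing that, model the core and solve the domain separately.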